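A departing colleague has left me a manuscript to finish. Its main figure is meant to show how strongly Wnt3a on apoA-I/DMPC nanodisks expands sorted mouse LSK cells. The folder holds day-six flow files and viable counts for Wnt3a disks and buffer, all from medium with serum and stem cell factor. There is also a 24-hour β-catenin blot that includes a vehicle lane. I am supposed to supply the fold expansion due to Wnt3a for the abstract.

These files can give me the effect of the whole preparation, but they cannot give me Wnt3a's share. Nobody grew cells with empty disks for six days, and those particles can raise total cell yield and LSK yield by themselves.

Could the vehicle lane stand in for that culture? It cannot, even if it looks just like buffer, because disk-driven growth can occur without detectable β-catenin stabilization. Nor can I argue that HDL suppresses progenitors and our estimate is therefore conservative. That suppression belongs mostly to mutant or fat-fed animals and LDL-stimulated cultures. With normal sorted cells, our estimate could well be too high.

I need new cultures, with all three arms side by side.

First, I will prepare empty disks with the same lipid composition and dose them to the same total lipid and apoA-I as the Wnt3a stock. That stock may contain many particles without Wnt3a, and they count toward the dose. Leftover detergent and feeding times must agree across buffer, empty, and loaded wells.

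Second, I will include a dilution series of empty disks, carried through to day six. The carrier effect is sparsely documented and unexplained, so I want to see its size in our hands.

Third, I will convert each well's flow result to an absolute number by multiplying viable cells by the fraction of them in the LSK gate. The figure will show that number beside the viable total.

Fourth, for each independent experiment and each count, I will calculate empty/buffer and loaded/empty, then use paired comparisons across experiments. Those ratios multiply to give loaded/buffer, which shows how the original design merged two effects.

The abstract will quote loaded/empty as the added effect of Wnt3a and give the carrier effect separately. Unless we transplant the cells, it will make no claim about functional stem cells.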